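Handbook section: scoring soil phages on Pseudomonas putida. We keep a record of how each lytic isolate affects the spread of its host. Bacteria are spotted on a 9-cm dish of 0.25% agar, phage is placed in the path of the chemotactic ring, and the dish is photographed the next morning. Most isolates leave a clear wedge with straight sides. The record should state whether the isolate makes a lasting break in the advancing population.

A widening wedge can be temporary, because killed cells leave attractant uneaten, which steers the neighboring fronts inward.

1. Inoculate near a corner of a 24-cm plate, with phage 2 cm ahead, because small dishes can end before the turn.
2. Overlay mineral oil to prevent drying.
3. Photograph for about 48 hours, subtracting consecutive frames to distinguish the front from later lysis.
4. Score only once gap width plateaus and infection keeps pace with the front, since rejoined flanks can carry a narrow infection onward.

This behavior is known from E. coli, so check each Pseudomonas pairing.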